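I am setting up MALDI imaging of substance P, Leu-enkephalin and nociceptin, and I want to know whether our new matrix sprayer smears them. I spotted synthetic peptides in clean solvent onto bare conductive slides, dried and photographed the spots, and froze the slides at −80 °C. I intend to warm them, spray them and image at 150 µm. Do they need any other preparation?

Your preparation is fine. These peptides are lost in brain samples because tissue peptidases survive freezing, which is why fresh brains are heated first. Your slides carry pure standards without tissue, so there are no such enzymes to inactivate.

Let the slides reach room temperature in a desiccator, since condensation could spread the spots. Spray with your intended settings, image beyond each spot's edge, and overlay the ion maps on the photographs. If signal extends well outside the original outlines, reduce the flow or allow longer drying between passes.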